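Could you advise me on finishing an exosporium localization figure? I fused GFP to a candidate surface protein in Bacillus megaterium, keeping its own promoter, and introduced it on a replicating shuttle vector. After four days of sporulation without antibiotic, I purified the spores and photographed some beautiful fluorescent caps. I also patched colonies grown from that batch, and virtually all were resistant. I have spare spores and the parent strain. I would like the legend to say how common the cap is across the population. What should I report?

Most people would quote the resistance figure and say that nearly every spore has a cap. That could be a large overestimate. Plasmid-borne exosporium fusions can leave many spores dark even with retention above 99%. The cause is unsettled and the evidence comes from one species, so you need your own count.

1. Select about 300 spores in brightfield before looking at GFP, and score them against the parent strain.
2. Report p = fluorescent spores / n, with standard error sqrt(p(1 − p)/n), where n is the total selected. Give the share of labeled spores with caps separately.
3. Compare the dark fraction with the drug-sensitive fraction of that batch. Marker loss does not explain any excess.
4. Integrate the fusion in single copy at a neutral locus, preserving its promoter and ribosome binding site. Expect a dimmer signal, with probably more than 90% of spores labeled.
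5. Repeat the scoring on independent preparations.

Base the legend on the integrated strain, and confirm the cap's shape there too, since extra copies sometimes broaden a pattern.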